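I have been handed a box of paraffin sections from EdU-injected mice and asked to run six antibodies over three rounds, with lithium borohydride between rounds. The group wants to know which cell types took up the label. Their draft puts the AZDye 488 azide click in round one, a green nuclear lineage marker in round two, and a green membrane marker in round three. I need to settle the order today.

What will still be glowing when round two starts? The draft assumes that green clears, as it does with Alexa Fluor 488 antibodies. But clicked AZDye 488 stays strong even after a second bleach. I would end up assigning nearly every EdU nucleus to that lineage.

So once I click, green is taken for good. Both green antibodies must come earlier, which is fine because prior borohydride does not noticeably harm the reaction.

I will put the lineage marker in round one and the membrane marker in round two, both with Alexa Fluor 488. After each, I will bleach at 1 mg/mL for 15 minutes and check for a blank channel at the next round's settings. Round three gets the click: 0.2 µM picolyl azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid in PBS for 30 minutes. DyeCycle Violet will last throughout for alignment.

Could another azide bleach better? Possibly, but even this dye's persistence is only described qualitatively. I would need matched before-and-after images of a spare slide to trust a substitute.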